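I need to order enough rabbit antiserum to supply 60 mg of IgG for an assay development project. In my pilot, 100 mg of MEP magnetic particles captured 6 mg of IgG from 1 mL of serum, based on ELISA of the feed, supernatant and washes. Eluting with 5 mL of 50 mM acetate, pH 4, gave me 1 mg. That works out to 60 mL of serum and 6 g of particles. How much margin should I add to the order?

Hold the order, because your estimate assumes that five sixths of the captured IgG will be thrown away. You eluted at 20 mg of particles per mL, and weak acetate often releases little from such a dense slurry. Strengthening the buffer is more promising than making it more acidic.

Repeat the pilot at the same loading and divide the washed particles among 0.05, 0.1, 0.5 and 1 M acetate, each at pH 4. Mix for ten minutes at 20 mg/mL. Measure IgG by ELISA and inspect albumin by SDS-PAGE, then take the mildest buffer with an acceptable yield. Experience elsewhere is mixed, so do this before spending money.

Next, calculate serum volume as target IgG/(IgG bound per mL of serum × fraction released). If 0.5 M frees about three quarters, you need 60/(6 × 0.75), or about 13 mL, with 1.3 g of particles.

Scale the eluent too, to about 67 mL, since tripling the particle concentration could cut release to around half. Base your margin on cleanup losses, as roughly a quarter of the eluted protein may be contaminants.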